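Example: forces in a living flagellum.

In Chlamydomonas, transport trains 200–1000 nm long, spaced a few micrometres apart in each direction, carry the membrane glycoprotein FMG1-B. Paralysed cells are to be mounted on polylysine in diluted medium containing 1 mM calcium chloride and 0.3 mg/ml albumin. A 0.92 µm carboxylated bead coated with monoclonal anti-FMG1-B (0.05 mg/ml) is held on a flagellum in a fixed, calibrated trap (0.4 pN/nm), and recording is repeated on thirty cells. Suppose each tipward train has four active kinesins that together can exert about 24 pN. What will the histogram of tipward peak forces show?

The antibody couples the bead through FMG1-B to a passing train, which pulls until it stalls or lets go. At 0.4 pN/nm, 24 pN displaces the bead by 60 nm, within a trap's usual linear range.

Several trains pulling together would inflate the force, but the bead touches at most a few hundred nanometres of membrane, while trains are micrometres apart. A train can load the trap in a fraction of a second, generally before the next arrives, so most peaks represent one train.

The histogram will show one broad main peak near or slightly below 24 pN, reflecting roughly 6 pN per kinesin, with lower values from early releases.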